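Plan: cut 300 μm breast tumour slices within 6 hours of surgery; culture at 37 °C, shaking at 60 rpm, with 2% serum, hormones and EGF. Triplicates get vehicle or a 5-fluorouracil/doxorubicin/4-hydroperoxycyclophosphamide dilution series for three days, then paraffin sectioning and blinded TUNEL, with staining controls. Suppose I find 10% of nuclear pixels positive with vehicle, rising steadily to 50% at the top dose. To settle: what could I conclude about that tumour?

TUNEL responds to free DNA 3′ ends, so the first question is whether treatment could produce signal without killing cells. Doxorubicin creates topoisomerase II breaks and is itself a fluorescent nuclear compound. However, direct drug-induced breaks are generally far fewer than those of apoptotic fragmentation, and drug fluorescence remaining after processing is usually weak beside a proper TUNEL signal. To explain a 40-point rise, these would have to push many intact nuclei over the threshold. Without death, the expected picture would be faint, widespread staining of normal-looking nuclei. Bright, condensed or fragmented nuclei, together with a blank top-dose section lacking the enzyme among the staining controls, would dispose of this concern.

Cutting injury, existing necrosis and culture stress also give positive nuclei. These are shared with vehicle, however, and shaken 300 µm slices are thin enough for reasonable oxygen and drug access. They can account for the 10% baseline but hardly for a steady rise with dose. The cyclophosphamide derivative is preactivated, so it needs no liver metabolism.

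The remaining issue is whose nuclei are measured. Stromal cells and lymphocytes contribute pixels, while dying nuclei shrink or disappear, so 50% of nuclear area does not mean that exactly half the cancer cells died. For non-malignant cells to explain the whole rise, they would need to supply at least roughly 40% of nuclear area and die on a massive scale. That is unlikely in carcinoma-rich fields, and an adjacent H&E or cytokeratin section would show whether this specimen is an exception.

The supported conclusion is that the sampled tumour tissue undergoes dose-dependent cell death in response to the combination ex vivo, with a fivefold increase in TUNEL-positive nuclear area at the top dose. This does not identify the responsible drug or the mode of death. Calling the tumour unusually sensitive, or predicting the patient's response, would require comparison with other tumours and clinical outcomes.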